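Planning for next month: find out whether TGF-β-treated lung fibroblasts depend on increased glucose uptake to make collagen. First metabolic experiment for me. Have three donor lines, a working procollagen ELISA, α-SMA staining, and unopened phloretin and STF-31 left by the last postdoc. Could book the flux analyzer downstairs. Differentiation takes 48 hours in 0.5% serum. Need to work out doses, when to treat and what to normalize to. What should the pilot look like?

I'll build the pilot around glucose titration, with inhibitors as supporting evidence. Phloretin is nonselective and STF-31 also inhibits NAMPT, so neither can establish glucose dependence.

Starting with one donor in triplicate, I'll serum-starve overnight, then give vehicle or 2 ng/mL TGF-β1 for 48 hours in 0, 1, 2.5, 5.5 or 25 mM glucose. The medium needs 0.5% dialyzed serum, constant glutamine and pyruvate, and 50 µg/mL ascorbate for collagen secretion. I'll replace it at 24 hours to limit depletion and assay the final 24 hours.

At 5.5 mM glucose, I'll try phloretin at 25, 50 and 100 µM and order BAY-876, a cleaner GLUT1 inhibitor, for 10, 100 and 1,000 nM, with matched DMSO. STF-31 can stay unopened. Treatments go in with TGF-β first; a follow-up from 48 to 72 hours will separate collagen production from differentiation.

I'll normalize procollagen to nuclei counted in the same α-SMA-stained wells, since TGF-β increases protein per cell. Medium lactate and a 2-deoxyglucose uptake assay in parallel wells will show whether uptake rises and the treatments block it, so the flux analyzer can wait.

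The convincing result is less collagen per cell when uptake returns to roughly baseline, without cell loss. A drop only at zero glucose shows a need for glucose, but not for the increase. Then I'll repeat the informative conditions in all three donors.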